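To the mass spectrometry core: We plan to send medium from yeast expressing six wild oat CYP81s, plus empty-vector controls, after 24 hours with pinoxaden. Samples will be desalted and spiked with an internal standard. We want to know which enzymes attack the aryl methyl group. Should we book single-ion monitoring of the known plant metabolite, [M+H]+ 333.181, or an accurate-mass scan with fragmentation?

People usually ask about ion suppression by the medium, but your cleanup and internal standard address that.

Our concern is the long interval between making a reactive product and measuring it. Anything that can be converted onward irreversibly may be gone by harvest. Your ion belongs to a primary alcohol, which can be oxidized through its aldehyde to a carboxylic acid, even in yeast equipped with reductases. A single-ion method could therefore return six negatives however many enzymes work.

Please book the scan. After a day with CYP81-expressing cells, pinoxaden is expected to appear as the acid, at 347.160, and the alcohol may be undetectable. We will target that ion for fragmentation, since it is likely to be weak, and compare it with your controls. We will also extract 333.181 and 331.165.

For any enzyme that remains blank, send us a microsomal reaction before listing it as inactive. Cultures and microsomes can each miss what the other detects.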